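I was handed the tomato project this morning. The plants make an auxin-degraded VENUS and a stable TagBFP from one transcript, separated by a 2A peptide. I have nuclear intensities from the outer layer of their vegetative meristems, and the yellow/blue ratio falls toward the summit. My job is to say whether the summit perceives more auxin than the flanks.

First I need to image a matching degron-free line under identical conditions. Sharing a transcript does not guarantee even ratios: in Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP dips centrally with no degron at all. I don't know whether tomato does this, so I must measure it. I'll calculate summit/flank ratios per plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one would support greater perception at the summit. Until then, I can describe the dip, but I cannot credit it to auxin.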